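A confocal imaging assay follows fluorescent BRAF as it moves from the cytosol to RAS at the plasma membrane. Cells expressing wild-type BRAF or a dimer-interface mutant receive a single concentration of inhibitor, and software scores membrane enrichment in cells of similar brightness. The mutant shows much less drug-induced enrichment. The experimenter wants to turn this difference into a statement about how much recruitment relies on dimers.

In the simplest model, induced enrichment is S = A × f, where A is the response at full occupancy and f = D/(D + K), with free drug D and apparent dissociation constant K. Hence:

S(mut)/S(wt) = [A(mut)/A(wt)] × [(D + K(wt))/(D + K(mut))].

The mechanistic question concerns the first factor, but the microscope reports the product. Interface mutations can raise K for some compounds. If K rises fivefold and D equals K(wt), two thirds of the signal disappears with A unchanged.

It follows that binding must be measured independently for every compound. Displace a tracer from both purified domains under nondepleting conditions, using each protein's tracer Kd in Ki = IC50/(1 + [tracer]/Kd).

The second factor approaches one when affinities match or drug saturates both proteins. Therefore, image a dose series extending beyond any affinity shift. Cellular ATP and protein context alter K, so confirm occupancy in cells instead of dividing out the purified ratio.

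Finally, A tests dimer dependence only if mutant dimers are absent, which requires a cellular dimerization assay at those doses. Unless both conditions hold, the requirement remains undetermined.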